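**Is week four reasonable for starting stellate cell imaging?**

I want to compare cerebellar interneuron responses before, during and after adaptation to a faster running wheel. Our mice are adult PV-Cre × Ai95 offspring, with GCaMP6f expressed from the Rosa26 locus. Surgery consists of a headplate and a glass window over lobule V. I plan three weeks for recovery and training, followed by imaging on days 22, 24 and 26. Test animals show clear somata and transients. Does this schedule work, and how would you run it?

**Best answer:** Yes, that schedule is reasonable.

Waiting three weeks is a mistake when stellate and basket cells lie near an injection of AAV-hSyn-D3cpv. They accumulate a great deal of indicator within days and may be usable only until about day 6, or day 12 with mannitol. Those experiments have to be planned backward from the expected damage.

Your indicator comes from an inherited transgene, and your surgery delivers no virus. The cells were expressing it well before the operation, so day 0 starts no such countdown. You have no reason to add mannitol or shorten recovery. I would run it in the ordinary way:

1. Implant the headplate and window, provide your approved analgesia, and allow about a week of recovery while monitoring weight and behavior.

2. Use the next two weeks for handling and gradually longer periods of head fixation. Train at the baseline wheel speed until running is consistent, saving the faster speed for the experiment.

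3. Around day 20, check that the window is clear and choose your fields. Save a surface vessel image and a reference stack for each. PV-Cre also labels Purkinje cells, so select the small somata in the molecular layer and watch for contamination from neighboring dendrites.

4. Record on days 22, 24 and 26 at the same time of day. Use the lowest laser power that gives a good signal, keep acquisition settings constant, and log wheel speed alongside the frames.

5. Correct motion, match cells across sessions, subtract background signal, and calculate ΔF/F. Exclude fields that you cannot confidently relocate or that have become cloudy.

6. Compare responses within cells at matched running speeds, accounting for cells being grouped within mice. Include animals kept at baseline speed to separate adaptation from ordinary day-to-day variation.

If a mouse needs a few more days of training, simply shift its three sessions together.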